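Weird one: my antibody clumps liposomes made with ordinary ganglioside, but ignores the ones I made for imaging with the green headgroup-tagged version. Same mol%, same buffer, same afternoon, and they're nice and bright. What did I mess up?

Probably nothing. Your antibody recognises the ganglioside's sugar headgroup, which is exactly where the dye sits, so the tag has most likely covered or altered the epitope. Brightness only tells you the dye is there.

I'd remake them with ordinary ganglioside at your usual mol% and add 0.1 to 0.5 mol% of a separate green lipid, such as BODIPY-PC. If those clump, you have your imaging sample. Run a batch without ganglioside alongside to confirm the clumping is specific.

If you want to pin down the cause:

- To test for a blocked epitope, dot equal amounts of both gangliosides on a membrane and probe with your antibody, using a non-green readout. Signal from only the ordinary one points to the tag.
- If both stain, the tagged liposomes may carry too little accessible ganglioside for bridging, since a polar dye can make it incorporate poorly. Check the stock concentration, then run them through a size-exclusion column and see whether the green stays with the liposomes. If much is lost, add more when making the lipid film.

If you need to follow the ganglioside itself, try a version labelled on the acyl chain, which leaves the sugars free, though it may partition differently between membrane domains. For imaging single liposomes, dilute or tether them before adding antibody so they don't clump.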